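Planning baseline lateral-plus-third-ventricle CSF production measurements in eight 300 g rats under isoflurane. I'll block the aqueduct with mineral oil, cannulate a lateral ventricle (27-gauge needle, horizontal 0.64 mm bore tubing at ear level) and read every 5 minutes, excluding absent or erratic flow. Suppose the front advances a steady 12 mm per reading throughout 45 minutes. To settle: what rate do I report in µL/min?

Fluid formed in the lateral and third ventricles communicates through the interventricular foramina, and with the aqueduct blocked its easiest exit is the cannula. Fourth-ventricle production is left behind, as intended.

The collected fluid could be stored CSF draining passively. However, the front travels 108 mm in 45 minutes, representing about 35 µL. That is comparable to or greater than the entire content of these ventricles, roughly 10–30 µL. Drainage of a reservoir would also slow as pressure fell, so a steady advance indicates continuing production.

Some fluid could instead escape around the needle, past the oil or into tissue. Substantial diversion would require a poor seal or appreciable back pressure. At this flow, the needle contributes roughly a millimetre of water pressure or less, and horizontal tubing at ear level adds no growing hydrostatic head. Steady flow cannot exclude a constant leak, but nothing here suggests one. Evaporation from a meniscus inside narrow tubing is negligible.

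The bore's cross-section is π × (0.32 mm)², or 0.322 mm², so each 12 mm advance represents 3.86 µL in 5 minutes. The rate to report is 0.77 µL/min, described as lateral-plus-third-ventricle CSF production measured by direct collection under isoflurane.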